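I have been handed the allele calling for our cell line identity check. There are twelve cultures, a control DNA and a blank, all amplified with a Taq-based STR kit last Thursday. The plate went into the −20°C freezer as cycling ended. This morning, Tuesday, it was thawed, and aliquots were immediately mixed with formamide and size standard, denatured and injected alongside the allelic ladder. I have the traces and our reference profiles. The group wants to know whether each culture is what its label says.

A hasty report would blame any odd allele on the five-day wait and send the plate back for amplification, when that allele might be a real difference between cultures.

Waiting matters when Taq remains active. In untreated liquid product, on the bench or even at 4°C, it can add a second untemplated base after the usual A. A peak then grows one base above the true allele and may eventually replace it. Had this plate spent the weekend in the refrigerator, I would want fresh product before believing a microvariant.

But it was frozen as cycling ended and went straight into formamide on thawing. Prompt freezing prevents the addition over a wait of this length, so the enzyme had no real opportunity. I have no reason to run a storage comparison or reamplify, and I will call the plate as usual.

1. I will check that the size standard is correctly assigned in every injection and that the allelic ladder passes.
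2. I will confirm that the blank is clean and the control DNA gives its known genotype.
3. I will call alleles with our normal bins, height thresholds and stutter filters.
4. I will review flagged peaks for pull-up, spikes and incomplete adenylation. Any off-ladder allele gets our routine confirmation, with no base subtracted for storage.
5. I will look for extra alleles at several loci, which could indicate mixed cultures.
6. I will score each culture against its reference over the loci typed in both. The percent match is 100 × 2 × shared alleles / (alleles in the culture + alleles in the reference).

Cultures that meet our usual match threshold with no sign of mixture will be reported as consistent with their labels. I will search the rest against our other reference profiles.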